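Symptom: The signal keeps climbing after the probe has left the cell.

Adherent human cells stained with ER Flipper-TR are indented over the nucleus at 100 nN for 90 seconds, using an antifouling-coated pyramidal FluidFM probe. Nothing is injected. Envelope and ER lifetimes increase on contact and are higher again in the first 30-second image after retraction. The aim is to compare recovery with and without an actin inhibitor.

Replace the pyramid with a sharpened cylinder, such as one with a 1 µm aperture beveled at 50°. Lifetime should then hold steady or dip on exit. Cylinders also concentrate the load at the contact site, and can uncover an inhibitor's effect on the envelope where pyramids show none.

The likely cause is a second stress as the pyramid comes out, which coating does not prevent. Sluggish recovery could keep the signal high but could not raise it, so do not fit these traces as passive decay.

To confirm the problem, compare both shapes at similar stiffness, with matched hold time and retraction speed. Image at baseline, through the hold, straight after retraction and about five minutes later. For envelope, ER and contact site separately, calculate:

Withdrawal response = first lifetime after retraction − last lifetime in contact.

Accept a rise only if it exceeds drift in untouched cells and creep in cells kept indented equally long. The dye senses lipid packing, so a mechanical cause remains an inference. Evidence is confined to one cell line and setup, so establish the size and duration in your own cells.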